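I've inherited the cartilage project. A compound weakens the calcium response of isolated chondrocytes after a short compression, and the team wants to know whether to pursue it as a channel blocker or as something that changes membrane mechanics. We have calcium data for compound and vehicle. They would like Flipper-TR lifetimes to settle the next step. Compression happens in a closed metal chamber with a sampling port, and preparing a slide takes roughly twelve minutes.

Twelve minutes could let both groups relax. They would then look alike, and I might favor channel blockade for no good reason. I need to stop the clock at the port. Cells stained alive and fixed before recovery can keep the elevated lifetime of a stretched membrane.

I'll label first, using 1 µM for 40 minutes at 37 °C. For both compound and vehicle, I'll draw samples before compression, immediately afterward and ten minutes later. Each goes directly into 4% paraformaldehyde for 15 minutes at room temperature, followed by two washes. On coated glass, at matched delays, I'll record equatorial decays and take the photon-dominant lifetime from a biexponential fit.

Each treatment needs its own fixed baseline, because the compound could alter lipid composition. A smaller jump with compound would point toward mechanics, although I cannot turn it into absolute tension.

I know of no validation in chondrocytes, so I'll also fix cells in full-strength PBS and while swollen in half-strength PBS. If swelling doesn't read higher, I won't base any recommendation on a null.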